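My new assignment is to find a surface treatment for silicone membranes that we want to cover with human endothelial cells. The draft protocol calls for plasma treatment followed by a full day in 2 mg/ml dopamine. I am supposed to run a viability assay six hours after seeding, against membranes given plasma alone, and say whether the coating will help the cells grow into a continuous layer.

A viability signal reflects how many cells are present and how active each is, so one reading cannot tell me how fast they are multiplying. That matters with heavy polydopamine. Human marrow stem cells on coated plastic grip better but divide more slowly, and their early signal advantage turns into a deficit at 24–72 hours. The decrease also occurs with endothelial cells and on plasma-treated silicone, though I cannot count on the early rise here.

Different labs get different results, so I will check our membranes at 6, 24 and 72 hours. Each time I will subtract cell-free blanks, divide by the plasma-only control, and estimate cell number from DNA. If both measures end up lower, EdU and a dead-cell stain come next.

If cells barely attach to our control, the heavy coating might still give a net gain, but I would need to see that in the late counts. I will propose a brief, dilute coating as our starting choice, with heavy coating plus grafted collagen as a separate group, and decide on cell number at 72 hours.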